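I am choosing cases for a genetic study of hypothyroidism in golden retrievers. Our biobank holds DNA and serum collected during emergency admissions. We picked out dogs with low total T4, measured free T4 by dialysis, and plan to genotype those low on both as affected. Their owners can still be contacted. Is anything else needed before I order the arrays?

A case list drawn up now could label temporarily ill dogs as hypothyroid and dilute your genetic signal. Free T4 looks dependable across sick dogs overall, but among euthyroid ones with low total T4, the share testing normal spans roughly 40% to almost 100%. Findings vary by laboratory for unresolved reasons, so ask yours about that particular group. Before genotyping, require thyroid results obtained after recovery, ordinarily two to four weeks after discharge, although chronic illness may need different timing. Exclude dogs whose values normalise, and leave those without follow-up unclassified.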